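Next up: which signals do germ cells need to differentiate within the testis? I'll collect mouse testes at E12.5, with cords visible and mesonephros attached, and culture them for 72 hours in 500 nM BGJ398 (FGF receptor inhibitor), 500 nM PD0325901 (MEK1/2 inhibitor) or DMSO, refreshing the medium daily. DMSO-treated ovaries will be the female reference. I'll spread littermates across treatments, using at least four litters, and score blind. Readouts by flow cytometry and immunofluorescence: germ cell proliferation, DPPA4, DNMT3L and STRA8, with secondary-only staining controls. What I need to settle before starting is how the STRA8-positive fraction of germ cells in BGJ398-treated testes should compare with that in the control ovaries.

STRA8 marks the response to retinoic acid that leads germ cells into meiosis. Ovarian germ cells switch it on from about E12.5 to E14.5, so a substantial fraction should be positive in the cultured ovaries, although some may be turning it down by 72 hours. In testes, CYP26B1 degrades retinoic acid, including any supplied by the mesonephros, and NANOS2 later reinforces the block.

FGF9 signalling through FGFR2 helps establish Sertoli cells, so could BGJ398 turn the supporting cells ovarian and induce STRA8 indirectly? That would require undoing a fate that is already set. The critical requirement for FGF9 falls at around E11 to E11.5, and visible cords at E12.5 show that SOX9-expressing Sertoli cells have differentiated and enclosed the germ cells. Three days of inhibition from this stage may reduce Sertoli proliferation and cord growth, but sex reversal is unlikely, and the protection from retinoic acid should persist.

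FGF can also act directly on germ cells to oppose meiosis. However, these cells have already had about a day of testicular signals, and removing that restraint should do little while retinoic acid remains low. DPPA4, DNMT3L and proliferation will report separately on whether male differentiation proceeds on time.

**The STRA8-positive fraction in BGJ398-treated testes should be far below that in control ovaries, staying close to the near-zero level in DMSO-treated testes, with at most a small minority of positive germ cells.**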